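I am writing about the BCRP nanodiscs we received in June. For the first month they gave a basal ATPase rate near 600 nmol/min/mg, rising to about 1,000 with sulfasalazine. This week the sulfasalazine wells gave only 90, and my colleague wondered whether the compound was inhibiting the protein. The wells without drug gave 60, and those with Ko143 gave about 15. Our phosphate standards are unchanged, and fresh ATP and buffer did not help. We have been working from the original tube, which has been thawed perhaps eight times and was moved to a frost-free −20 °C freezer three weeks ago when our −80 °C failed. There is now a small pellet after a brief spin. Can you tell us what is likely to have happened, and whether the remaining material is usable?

The BCRP has most likely been inactivated by storage, and I would not use the remainder for quantitative work. Frost-free freezers warm periodically, so three weeks in one, on top of eight thaws, could readily denature the protein and aggregate the discs. The pellet fits that explanation.

Sulfasalazine is not inhibiting it. It still raises the rate 1.5-fold, from 60 to 90, close to the original 1.7-fold, and Ko143 still removes three quarters of the basal activity. Both the basal and stimulated rates have fallen about tenfold, which suggests that roughly a tenth of the protein remains active and behaves normally. Your standards and fresh reagents make an assay fault unlikely.

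If you would like confirmation, spin a portion at about 20,000 × g for ten minutes at 4 °C, then remeasure the supernatant's protein concentration and activity. A restored rate per mg would mean the damaged material has mostly pelleted, and the supernatant could serve for rough pilot work. With only a small pellet, I would expect the rate to stay low, indicating that inactive protein remains in suspension. Size exclusion chromatography might recover some intact discs, but it will not revive denatured BCRP and is only worthwhile if the sample is irreplaceable.

I would request a new batch now. At the first thaw, divide it into single-use aliquots, snap-freeze them in liquid nitrogen and store them at −80 °C, ideally split between two freezers. Ask the supplier whether the buffer contains a cryoprotectant, as about 10% glycerol or sucrose often helps. Record basal, sulfasalazine and Ko143 rates on arrival, and track the absolute values, since fold stimulation alone would have missed this loss. Until your −80 °C is reliable, borrow space or use liquid nitrogen storage or dry ice.

Please also review any results collected since the last normal control, particularly those after the freezer move, and repeat the ones that matter.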